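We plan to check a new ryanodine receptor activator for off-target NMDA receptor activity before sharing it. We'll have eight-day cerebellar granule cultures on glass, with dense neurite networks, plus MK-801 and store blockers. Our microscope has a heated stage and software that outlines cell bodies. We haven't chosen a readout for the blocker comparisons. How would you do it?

Those outlines would give both comparisons the same limited reach, and tests that leave out the same territory can agree falsely. In heterozygous knock-in mice, blots and sequencing can both miss a large duplication because each examines only nearby DNA.

Your unexamined territory would be the neurites, so you could wrongly certify the activator as selective. A somatic rise can be indifferent to MK-801 and abolished by store blockers despite substantial NMDA receptor influx, probably in those processes.

Draw separate masks for somata, neurites and all cellular area, verify that each detects NMDA responses, and test several concentrations. Before accepting a negative, measure ten-minute ⁴⁵Ca uptake with and without 0.5 µM MK-801, subtracting the matching blocker-only or vehicle value.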